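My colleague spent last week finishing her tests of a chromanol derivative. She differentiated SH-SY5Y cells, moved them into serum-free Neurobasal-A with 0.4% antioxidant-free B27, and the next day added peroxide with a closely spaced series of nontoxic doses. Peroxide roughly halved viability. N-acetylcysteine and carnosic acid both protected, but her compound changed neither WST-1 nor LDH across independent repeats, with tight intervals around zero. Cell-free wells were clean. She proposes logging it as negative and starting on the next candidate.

The cells had already spent a day in Neurobasal-A with antioxidant-free B27 when they were treated, and that supports her reading.

A negative in this assay deserves a second look when it comes only from DMEM with 1% serum. Limited evidence suggests that this medium can suppress a compound's apparent benefit while N-acetylcysteine goes on working, so the plate looks sound. The remedy is to repeat the assay under the very conditions she used. Her carnosic acid wells also show that a medium-sensitive protectant was detectable at her injury level, so there is no reason to request another medium.

The ordinary checks are in order too. Her doses were close enough to catch a narrow window, the injury left room for rescue, and two readouts agreed without interference.

She should log the compound as showing no protection against peroxide in differentiated SH-SY5Y cells, giving the medium, dose range, injury level and confidence intervals. That entry makes no claim about primary neurons or other insults. She can move on as planned.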